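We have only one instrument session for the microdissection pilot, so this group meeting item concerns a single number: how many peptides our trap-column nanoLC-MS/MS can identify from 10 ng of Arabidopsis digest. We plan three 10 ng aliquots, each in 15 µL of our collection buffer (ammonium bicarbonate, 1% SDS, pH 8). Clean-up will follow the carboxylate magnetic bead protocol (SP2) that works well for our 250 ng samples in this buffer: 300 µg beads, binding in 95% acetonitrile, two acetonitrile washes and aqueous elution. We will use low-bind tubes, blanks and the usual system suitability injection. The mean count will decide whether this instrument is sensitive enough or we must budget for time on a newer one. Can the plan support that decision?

The count will reflect instrument sensitivity only if something close to 10 ng reaches the column. Each aliquot starts with 150 µg of SDS, so clean-up is necessary. Bringing 15 µL to 95% acetonitrile gives about 300 µL, and success at 250 ng shows that the chemistry suits this buffer. Blanks address contamination and carryover, while the suitability injection should reveal a faulty trap or spray.

What does not carry over from 250 ng is the recovery. The peptide mass falls 25-fold while the beads, liquid volume and tube surface stay the same, leaving 30,000 times more bead than peptide by mass. Peptides can remain in the supernatant, leave in the washes or stay adsorbed after elution. Proportional losses would be no worse than before, but adsorption can take a roughly fixed amount. For illustration, losing 5 ng would be an unnoticed 2% of the usual sample and half of this one. Low-bind tubes do nothing about retention on the beads, and any residual SDS would also be 25 times more abundant relative to peptide.

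These losses are unmeasured, and the controls would not expose them. All three replicates could agree closely, the blanks could be clean, and the suitability standard would bypass the beads. A high count would still show that the whole workflow is adequate. A low count could mean either an insensitive instrument or poor recovery, which call for different spending, and there is no second session to distinguish them.

The plan therefore needs one change before it can support the budget decision. Clean the same digest at the proven 250 ng scale, dilute it just before injection, and run triplicate 10 ng equivalents alongside the three planned samples. Judge the instrument on those diluted injections, and treat any shortfall in the planned samples as a preparation problem.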